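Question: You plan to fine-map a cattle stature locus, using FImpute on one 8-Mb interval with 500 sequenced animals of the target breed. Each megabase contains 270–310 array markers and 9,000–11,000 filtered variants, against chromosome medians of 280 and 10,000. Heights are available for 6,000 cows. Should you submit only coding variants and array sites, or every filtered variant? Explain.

Model answer: Submitting everything asks a few measured positions to predict many unmeasured ones. Such inference can fail locally when there is unusually much to predict and unusually little to go on. In imputation, blocks with excess sequence variants and sparse array markers give poor genotypes, probably because haplotypes cannot be distinguished, and they can make FImpute abort.

That problem requires a local imbalance, and this interval has none. Every megabase is close to the median on both counts, and unusual blocks elsewhere on the chromosome are not part of the input.

Submit every filtered variant, and validate accuracy in the ordinary way. Restricting the job to coding sites could discard a causal regulatory mutation, so the full interval should go into FImpute as it stands.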